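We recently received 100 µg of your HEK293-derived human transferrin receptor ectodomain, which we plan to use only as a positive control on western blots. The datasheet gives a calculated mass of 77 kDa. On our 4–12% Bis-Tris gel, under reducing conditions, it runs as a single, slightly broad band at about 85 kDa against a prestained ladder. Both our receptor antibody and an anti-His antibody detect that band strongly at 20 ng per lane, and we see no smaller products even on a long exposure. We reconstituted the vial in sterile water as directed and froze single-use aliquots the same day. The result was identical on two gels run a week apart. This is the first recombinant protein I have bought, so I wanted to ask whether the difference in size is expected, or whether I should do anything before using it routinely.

Yes, that difference is expected, and you can use the protein routinely without further checks. The calculated 77 kDa covers only the amino acid chain. The transferrin receptor ectodomain has three N-linked glycosylation sites, and the sugars added by HEK293 cells increase its apparent size and broaden the band. Prestained ladders are also only approximate. A single, reproducible band recognized by both antibodies is just what you want.

For routine use:

1. Keep loading 20 ng per lane, or less if the signal saturates.
2. Store your aliquots at −80 °C if possible, and make dilutions fresh in sample buffer to limit losses on the tube.
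3. Expect the receptor in cell lysates to run slightly higher, around 90 to 100 kDa, because it includes the transmembrane and cytoplasmic regions.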